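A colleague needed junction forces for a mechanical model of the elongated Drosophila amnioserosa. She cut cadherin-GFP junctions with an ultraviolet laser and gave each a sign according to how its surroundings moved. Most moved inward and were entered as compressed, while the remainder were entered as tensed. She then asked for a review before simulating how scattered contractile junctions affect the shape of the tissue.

The contractile class may not exist. Nuclei in these overlapping cells often sit beneath junctions, and striking one is associated with outward movement that resembles tension. Her movies cannot show such hits, so those cuts should be reported as unexplained and should not set model parameters. She should repeat with histone-RFP added, take stacks before and after firing, and aim away from every nucleus. Because the link is correlational, she should also cut over nuclei deliberately and score hits blind to direction. Tensed junctions deserve consideration only if outward movement survives sparing the nuclei.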